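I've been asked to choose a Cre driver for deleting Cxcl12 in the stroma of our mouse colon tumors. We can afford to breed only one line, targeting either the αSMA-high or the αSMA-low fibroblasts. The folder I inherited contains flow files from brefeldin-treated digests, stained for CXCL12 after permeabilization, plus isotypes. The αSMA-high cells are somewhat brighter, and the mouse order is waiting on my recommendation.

Deleting the gene will only help in cells that express it, and these files don't tell me which those are. Their signal combines CXCL12 inside the cell with CXCL12 stuck to it. Brefeldin wouldn't clear the latter, and the isotype wouldn't flag it. If the brighter cells are mainly collectors, I could spend a year breeding mice and leave the source intact.

I need fresh digests before ordering. I'll stain half of each for CXCL12 cold and intact, then fix and permeabilize, and stain the remainder after permeabilization. With matched antibody and settings, and separate backgrounds subtracted, total minus surface will approximate each subset's internal protein.

That arithmetic is unvalidated, and endocytosed chemokine would still count. I'll therefore also get in situ hybridization for Cxcl12 with subset markers, looking at tumor cells and vessels too.

I don't know that capture is substantial in colon tumors, but surface divided by total will indicate it. I'll recommend the driver whose cells lead on both internal protein and transcript. If those disagree, the order waits.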